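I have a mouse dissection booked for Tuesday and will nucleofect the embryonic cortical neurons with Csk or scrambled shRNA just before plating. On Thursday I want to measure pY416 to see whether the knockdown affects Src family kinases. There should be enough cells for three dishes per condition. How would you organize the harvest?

The natural first move is to scrape each dish into SDS buffer and blot the lysate. Expect almost no difference if you do. Csk knockdown in these neurons increases the proportion of pY416 associated with surface proteins while leaving the total about where it was. Organize Thursday this way instead.

1. Give the intact cells 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, followed by two quenches in PBS with 50 mM glycine.
2. Lyse for an hour on ice in Tris-buffered saline with 1% Triton X-100 and EDTA-free protease and phosphatase inhibitors. SDS would detach the kinases, so exclude it.
3. Sonicate, clear, and save an input aliquot.
4. Bind the remainder to streptavidin-Sepharose for an hour at 4°C, then wash with 50 mM Tris, 150 mM NaCl and 2 M urea.
5. Probe pull-downs and inputs for pY416 on the same membrane.

Keep labeling, capture and loaded proportions identical, so that pull-down divided by input tracks the surface-associated share. Compare that ratio between conditions, and show both underlying signals beside it.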